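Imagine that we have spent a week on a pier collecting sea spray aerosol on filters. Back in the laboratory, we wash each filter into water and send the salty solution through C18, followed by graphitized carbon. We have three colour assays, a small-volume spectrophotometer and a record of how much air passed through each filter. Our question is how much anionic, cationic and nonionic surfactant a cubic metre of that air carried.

Measure all three classes in each cartridge's extract, and leave the adding until you have numbers. With so little material, you will want to pour the eluates together. But the cartridges have done some sorting for you, with anionics mostly on C18 and cationics mostly on carbon. Put them back together and anionics conceal cationics from the dye, while cationics masquerade as nonionics in the cobalt thiocyanate test.

So multiply each blank-corrected concentration by its extract volume, sum each class's two amounts, and divide by the air volume. The sorting is imperfect and may differ for aerosol, so test it with a mixed standard.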